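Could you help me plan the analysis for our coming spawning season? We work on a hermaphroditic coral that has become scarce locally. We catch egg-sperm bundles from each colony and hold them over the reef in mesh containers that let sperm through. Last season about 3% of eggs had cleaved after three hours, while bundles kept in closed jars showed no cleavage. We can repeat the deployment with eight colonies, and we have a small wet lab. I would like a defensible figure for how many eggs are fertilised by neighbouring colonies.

Genotype the larvae from your mesh containers, because only their genotypes establish whose sperm fertilised them. Bundles bring their parent's sperm into the container, and outside sperm may never arrive. If your species can self, the whole 3% could be self-fertilisation despite the blank jars. Colonies may differ in self-compatibility, and the barrier seems to weaken as gametes age, so selfing can begin after a three-hour count.

1. Keep eggs separate by colony. Take tissue from all donors and nearby gravid colonies, and log spawning nights and times to identify plausible mates.

2. Give each container a sealed control from the same colony. Hold washed, sperm-free eggs too, to check for parthenogenesis.

3. Count and stage embryos at three and six hours. If first cleavage takes one to two hours, two-cell embryos at six hours were fertilised at four to five. If they were already isolated from outside sperm, suspect selfing.

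4. Separate embryos by the four-cell stage, before they fragment easily. Rear them for about 36 hours, then type larvae and adults at several hundred filtered SNPs.

5. Run CERVUS and COLONY with selfing permitted and each mother listed as a possible father. Allow for genotyping error and unsampled fathers, and validate on known crosses.

6. Inspect the alleles. Outcrossed larvae have non-maternal alleles. Selfed larvae have only maternal alleles and keep about half her heterozygous loci, whereas clones keep nearly all. Sperm-triggered meiotic parthenogenesis remains hard to exclude.

7. Multiply total fertilisation by the outcrossed fraction of genotyped larvae. If none of n is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with few mothers.

Evidence on how often selfing dominates, and on its delay, is thin, so let your genotypes and second count decide. Report last season's 3% as an upper bound on outcrossing that could all be selfing.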